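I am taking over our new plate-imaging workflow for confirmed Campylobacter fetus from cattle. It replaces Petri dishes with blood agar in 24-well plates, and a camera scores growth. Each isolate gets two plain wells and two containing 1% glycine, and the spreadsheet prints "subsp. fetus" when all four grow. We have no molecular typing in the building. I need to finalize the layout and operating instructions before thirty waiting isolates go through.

The camera can score those wells perfectly and still lead to the wrong name. Subsp. *venerealis* can grow at up to 1.1% glycine, so the spreadsheet could label a notifiable infection as *fetus*. I need to spend wells on more concentrations, even though fewer isolates will fit.

1. I'll assign the six columns to 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v). Each agar will be made in bulk, with blood counted toward its volume, because I cannot trust well-by-well additions to resolve 1 g/L.
2. Each isolate will occupy two rows, with equal spots of a McFarland 1 suspension. I'll image after about three days of microaerobic incubation at 36–37°C.
3. Every run will carry genotyped *fetus*, classical *venerealis* and intermedius. I'll reject it unless all grow in column one and just *fetus* reaches the columns above 1.1%.
4. The spreadsheet will store the highest concentration with unmistakable growth. I'll check the images by eye so that dried inoculum does not count.
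5. I'll set up separate tubes for H2S in cysteine medium and for selenite reduction. Growth at 42.5°C is erratic, so it stays out of the logic.
6. The new rule will print presumptive *fetus* only for growth above 1.1% with two positive tubes. Without such growth, two positives will give presumptive intermedius and two negatives presumptive classical *venerealis*. Anything marginal or different will trigger a repeat or referral.
7. Printouts will show all tested levels and flag *venerealis* calls and breeding certification cases for outside genetic confirmation. Any earlier call based on 1% wells alone becomes "subspecies undetermined; *venerealis* not excluded."

The cutoff has only modest support, and neither my spacing nor this small-well format is validated. I'll therefore compare the controls in wells and on ordinary dishes before starting the thirty.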